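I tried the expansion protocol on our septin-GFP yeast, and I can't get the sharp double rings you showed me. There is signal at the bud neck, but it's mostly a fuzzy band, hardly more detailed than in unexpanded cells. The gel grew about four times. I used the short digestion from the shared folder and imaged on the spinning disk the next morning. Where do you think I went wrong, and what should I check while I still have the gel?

I suspect the cells expanded less than the gel, most likely because some wall remained or the short digestion left the neck proteins linked together.

Check these while you have the gel:

- Measure mother cell widths, using an NHS ester stain if outlines are faint. Cells that started at 4 to 5 µm should now be 16 to 20 µm. Much smaller cells confirm underexpansion.
- If the size is right, check the imaging. Mount cell side down on polylysine-coated glass, wick off excess water and use a water immersion objective if available, with roughly 0.3 µm steps. Drift or focusing deep with oil easily blurs rings.
- Remeasure the gel and wash it in fresh deionised water, since salt or drying overnight will shrink it.
- Look at large-budded cells with divided nuclei, lying side on. Septins only split into two rings at cytokinesis, so a band is normal earlier.

If the cells are small, split the next batch to compare fresh zymolyase for twice as long before embedding, longer proteinase K, and both. Redigesting a piece of this gel is worth trying, but protease won't remove wall.

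Longer proteolysis costs GFP signal, so if it becomes dim, stain with anti-GFP and an Alexa Fluor 488 or 568 secondary before anchoring. To keep more of GFP's own signal, try omitting detergent before wall digestion, since it may let contaminating proteases reach the tag, and gelling with 0.05% fresh glutathione to scavenge radicals (more softens the gel). Both are fission yeast measures that may not carry over, so check brightness against your usual preparation.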